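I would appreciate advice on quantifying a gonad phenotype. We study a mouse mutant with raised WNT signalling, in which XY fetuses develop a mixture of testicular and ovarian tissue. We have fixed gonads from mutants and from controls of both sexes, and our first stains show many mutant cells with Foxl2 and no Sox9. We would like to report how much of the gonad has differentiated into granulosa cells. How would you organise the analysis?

Some of those cells may be supporting-like cells, a Pax8-expressing population that can also make Foxl2. In XY Znrf3 mutants they become abundant and feminised, and seem to extend well past the rete, so removing the rete and interstitium still inflates the granulosa count. The evidence comes from that one mutant, so check yours as follows.

1. Combine Pax8 with Foxl2, Sox9 and Nr5a1, which outlines the somatic tissue.
2. Accept any Pax8 signal above negative-control background. This matters most, because Foxl2-rich supporting-like cells express Pax8 only weakly.
3. Record each pole, the centre and the mesonephric border separately.
4. Calculate 100 × Foxl2-positive cells lacking Sox9 and Pax8 / gonadal somatic cells. Repeat with all Foxl2-positive, Sox9-negative cells. The difference shows ambiguity, but the truth need not lie between the two figures.
5. Before claiming real proportions, sequence single cells from individual gonads alongside stage- and strain-matched XX and XY controls. Count granulosa, supporting-like and precursor clusters separately.

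Until then, describe your cells as candidate granulosa cells. The staining scheme is unvalidated, and no known marker divides these populations cleanly.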